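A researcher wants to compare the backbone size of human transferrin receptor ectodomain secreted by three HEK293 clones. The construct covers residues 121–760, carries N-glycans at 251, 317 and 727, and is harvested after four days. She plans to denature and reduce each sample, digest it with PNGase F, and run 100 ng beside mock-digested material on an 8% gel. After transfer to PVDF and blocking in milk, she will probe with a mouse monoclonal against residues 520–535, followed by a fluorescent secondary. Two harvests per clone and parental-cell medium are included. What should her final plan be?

Residues 121–760 should give a backbone of roughly 72 kDa before any tag, with the three N-glycans adding several kilodaltons. An 8% gel resolves that shift adequately. PNGase F should remove the glycans made by HEK293 cells once the protein is denatured and reduced, given the usual nonionic detergent to counter SDS. Incomplete digestion would appear as intermediate bands below the mock-digested position.

Digestion also converts each glycosylated asparagine to aspartate, which could matter if the antibody bound there. Residues 520–535 contain none of the three sites, so recognition should be unchanged. The receptor's stalk O-glycan at threonine 104 lies outside the construct, as do the cysteines that covalently link its dimer, so neither should complicate the comparison.

During four days in culture, the cells may shed their own receptor, producing a slightly longer fragment with the same epitope. It is probably scarce beside 100 ng of recombinant protein, and the parental medium would reveal it, along with any cross-reacting medium component. Proteolysis could also shorten the product. Fragments lacking the epitope would be invisible, but substantial clipping should shift the piece that retains it, and the two harvests would show whether this is consistent within a clone. Any bound transferrin dissociates on denaturation, and PNGase F runs far below the target, near 35 kDa.

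She should proceed as planned, with nothing added. The likeliest result is that all three clones converge on one band near 72 kDa, supporting equal backbone size within the gel's resolution of a few kilodaltons.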